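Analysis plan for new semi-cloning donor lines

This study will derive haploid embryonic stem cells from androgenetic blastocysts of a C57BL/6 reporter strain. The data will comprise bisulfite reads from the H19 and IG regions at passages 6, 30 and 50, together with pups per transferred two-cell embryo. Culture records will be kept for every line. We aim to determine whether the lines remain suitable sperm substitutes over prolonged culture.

The primary analysis will compare early and late methylation within lines raised as follows. Every culture will receive feeders, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF from plating. Serum (15% in DMEM) will support the outgrowth, which otherwise fails to passage, and serum-free N2B27 will permanently replace it by the second passage.

Lines left longer in serum will be reported separately, because both regions slowly demethylate there despite the inhibitors. Pooling them would make an effect of the medium look like unavoidable ageing. Early methylation alone will not establish suitability.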